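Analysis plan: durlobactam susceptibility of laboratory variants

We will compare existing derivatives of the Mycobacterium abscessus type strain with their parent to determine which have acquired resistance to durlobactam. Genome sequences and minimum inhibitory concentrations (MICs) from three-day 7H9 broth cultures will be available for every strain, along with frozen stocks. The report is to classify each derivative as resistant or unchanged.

Three-day broth misses PonA1 loss, which raises the agar MIC more than sixteenfold. We will therefore spot 15 µL of each strain at OD600 0.05 onto 7H10 agar containing twofold durlobactam dilutions (1 to 128 mg/L, plus drug-free wells) and read the lowest concentration preventing visible growth after five days. Where supported, we can safely write "resistant on agar at day five, by our working criterion of a repeatable fourfold rise over the parent". Writing "caused by poor diffusion" or "predicts treatment failure" would go too far. Classification will follow the agar result, even when broth is unchanged.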